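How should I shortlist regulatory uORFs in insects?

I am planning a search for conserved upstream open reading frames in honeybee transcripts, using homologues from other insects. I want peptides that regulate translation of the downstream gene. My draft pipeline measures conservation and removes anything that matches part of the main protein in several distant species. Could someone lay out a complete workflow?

The removal step needs the most attention. In flowering plants, the regulatory uORF of S-adenosylmethionine decarboxylase appears fused to the main ORF in about a quarter of homologous transcript records, so your rule would discard it. That figure comes from one plant family. For insects, it is a reason to check your filter.

The plant procedure below retains known plant regulators, though it hasn't been shown to do better than other filters. Adapt it, and run known insect regulatory uORFs through it first.

1. Query RefSeq transcripts with each uORF using tBLASTx, permitting E-values up to 2000. Substitute insects for green plants.
2. Keep transcripts whose largest ORF also matches your main ORF in frame, with E below 0.1.
3. Label uORF matches within that largest ORF as fused, whatever their frame. Label the rest separate.
4. Given at least ten transcripts, calculate fused / (fused + separate). The plant rule sets aside 0.3 and above.
5. Demand peptide conservation across at least three orders. Take one sequence per order, and require a median pairwise Ka/Ks under 0.5 that is also significantly below a simulated null (q < 0.05).
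6. Review protein databases and splice variants. Allow fusions in a few species, but flag widespread ones, because suspected fragments can score the same as a regulator.

For a widely fused or borderline candidate, a reporter is worth trying. Compare the native leader with a version whose conserved region is frameshifted, returning to the original frame before the stop. Normalize activity to a co-transfected control and divide by normalized reporter mRNA. More translation from the mutant indicates sequence-dependent repression, while a negative result doesn't exclude regulation in other conditions.

Replace automatic deletion with an unresolved category now, and rely on 0.3 only after confirming that it keeps your known insect regulators.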